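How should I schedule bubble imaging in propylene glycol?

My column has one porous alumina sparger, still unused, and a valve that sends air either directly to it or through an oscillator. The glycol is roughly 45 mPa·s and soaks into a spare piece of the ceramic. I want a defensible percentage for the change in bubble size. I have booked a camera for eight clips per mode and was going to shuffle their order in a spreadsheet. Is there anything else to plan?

Best answer: Drop the shuffle and take all eight steady clips first. Once a sparger has been oscillated in a viscous liquid that wets it, expect its steady bubbles to be smaller by roughly a quarter to a half. The likely reason is that reverse strokes draw in liquid and narrow the pores. Shuffling would alter most of your controls and could hide about half of the real diameter difference. Brief pauses won't help, because the change lasts around half an hour and possibly until the sparger is dried.

1. Install the sparger clean and dry. Focus and check for leaks using steady air, and isolate the column whenever you adjust the oscillator.
2. Wait for bubble size to settle, then collect the steady clips. Spread them over about the time the oscillatory clips will take, which gives you a drift estimate.
3. Start oscillating, match the mean flow at the column outlet, let size settle again and collect the other eight.
4. If your booking allows, go back to steady air and film periodically for well beyond 30 minutes. Label these clips by time since switching. Never add them to the controls or use them for drift correction.
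5. For an independent repeat, drain, clean and dry both column and sparger, and verify that the starting size returns. Clips from a single fill are repeated measurements of one run.

With number-mean diameters S before, O during and P after oscillation, your percentage is 100 × (1 − O/S). Trust it only if S − O clearly exceeds the extrapolated drift. The fractional carryover is 1 − P/S. Overlay the histograms too, since the later steady distribution often resembles a mixture of the other two. Recovery means that both mean and distribution are back within baseline scatter, and a plateau alone doesn't show that.

The evidence is narrow, and sealed cells may exaggerate the effect. If you can refill, run an equally long session using only steady air to see what time alone does.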